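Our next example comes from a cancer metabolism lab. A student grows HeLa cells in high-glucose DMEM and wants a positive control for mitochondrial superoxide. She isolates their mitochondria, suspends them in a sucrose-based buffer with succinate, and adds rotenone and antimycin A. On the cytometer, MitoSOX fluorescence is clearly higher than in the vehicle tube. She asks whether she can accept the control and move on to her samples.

A hasty verdict would reject a perfectly good control because the cells were grown in glucose. You can see where that worry comes from. In intact glycolytic cancer cells, four to six hours of rotenone and antimycin may scarcely move MitoSOX, even at high doses. There, you give the drugs in glucose-free medium, and the pairing can produce a strong signal that neither produces separately. Labs do not all agree on this, so you would test your line with and without glucose.

But look at what is in her tube. She has isolated mitochondria. The growth medium is gone, along with the cytosolic pathways that use glucose to make ATP and NADPH. Succinate feeds electrons through complex II, and antimycin promotes their leak to oxygen at complex III. She has no reason to starve the cultures first.

So she proceeds as usual. She matches mitochondrial protein, solvent, dye and timing across tubes, confirms that the increase repeats in a fresh preparation, and runs her samples.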